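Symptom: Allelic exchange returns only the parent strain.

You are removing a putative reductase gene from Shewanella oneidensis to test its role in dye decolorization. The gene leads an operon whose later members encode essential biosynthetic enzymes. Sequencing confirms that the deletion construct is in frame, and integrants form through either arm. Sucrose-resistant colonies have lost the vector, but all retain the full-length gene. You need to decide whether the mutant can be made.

Possible cause: The deletion may remove an internal promoter or destabilize the operon's RNA. If the essential enzymes fall too low, mutants die even though the reductase is dispensable. A correct reading frame does not prevent this.

Remedy: Look up how the locus has been disrupted in relatives, and rebuild the allele as follows.

1. Between the existing arms, insert a resistance gene with its own promoter, pointing toward the essential genes. This is the decisive change. Avoid terminators and omega interposons, which block transcription.
2. Retain the next gene's ribosome-binding site and start codon.
3. Add the cassette's antibiotic to the sucrose plates to eliminate revertants.
4. Confirm by PCR that the vector and all intact target copies are absent.
5. Keep the cassette, because excision would remove its promoter.

Verification: Compare downstream transcript levels with the parent, and complement any decolorization defect with the reductase gene alone. Support for this remedy comes from a single Pseudomonas locus, and the mechanism is unproven. If it fails, express the downstream genes from another site before declaring the target essential.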